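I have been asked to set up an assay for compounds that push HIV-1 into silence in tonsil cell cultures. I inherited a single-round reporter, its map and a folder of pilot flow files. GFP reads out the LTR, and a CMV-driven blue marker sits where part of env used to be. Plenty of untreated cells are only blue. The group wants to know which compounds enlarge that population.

That marker lands in the tat/rev intron, so my baseline silence could just be a shortage of Tat and Rev. Not every lab sees this effect, so I'll transfect reporter and parent and compare spliced tat/rev, normalized to gag.

For screening, I want the cassette beyond both second coding exons, with env still deleted. Losing Nef is worth it.

I also need a dose series. Lighter infection raises the latent share, so a compound that merely reduces infection could fool me. I'll compare wells with matching percentages of blue cells.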